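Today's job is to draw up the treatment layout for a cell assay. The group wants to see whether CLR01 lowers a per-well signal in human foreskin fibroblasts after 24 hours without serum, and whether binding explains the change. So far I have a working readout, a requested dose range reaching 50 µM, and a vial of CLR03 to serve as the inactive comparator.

I should establish CLR03's own tolerated range and match doses only inside it. Here the comparator may cost viability above 16.7 µM, even though CLR01 should be fine at 50 µM. Mirroring the whole series could drag down my reference signal and hide real inhibition.

That cutoff is weakly supported, so I will check both compounds by MTT and nuclear counts in our conditions. Meanwhile, I will pencil in pairs at 5 and 15 µM. Stronger CLR01 treatments go against vehicle, with viability checked and no claim about binding.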